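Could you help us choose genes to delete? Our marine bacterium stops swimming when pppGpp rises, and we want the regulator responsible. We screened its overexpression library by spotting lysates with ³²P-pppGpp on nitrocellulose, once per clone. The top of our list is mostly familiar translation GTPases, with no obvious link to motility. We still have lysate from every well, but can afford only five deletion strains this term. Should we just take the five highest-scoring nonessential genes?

Hold off on the deletions, because your regulator may not have made the list. GTP-binding proteins also pick up pppGpp, and overexpressed ones can stretch a plate's distribution enough to make a selective binder look ordinary. Here is my plan.

1. Try 100 µM unlabeled GTP on empty vector, a GTPase and a known selective binder. The first two signals should drop while the third stays distinct. Adjust the concentration if they do not.
2. Rescreen every well with GTP, including all your negatives. This is the essential step, since challenging current hits cannot add a missing gene.
3. For each plate in each screen, omit controls and calculate Z = (fraction bound − plate mean)/plate standard deviation. Pool the clones above 2.5 in either screen. Those that persist or emerge may be selective, while those that vanish probably also bind GTP and may still be real targets.
4. Inspect raw fractions, confirm binding with purified proteins, and then pick your five.

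Experience with this rescue is narrow, so I cannot predict how many candidates it will add.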